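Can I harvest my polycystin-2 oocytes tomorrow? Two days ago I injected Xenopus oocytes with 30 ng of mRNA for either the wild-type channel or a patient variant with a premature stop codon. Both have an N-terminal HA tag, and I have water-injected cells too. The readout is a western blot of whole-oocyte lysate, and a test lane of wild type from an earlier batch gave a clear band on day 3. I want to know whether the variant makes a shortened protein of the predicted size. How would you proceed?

Yes, harvest tomorrow. Day 3 is too early when you want to measure wild-type polycystin-2 current, which can take roughly 90 ng of mRNA and seven days to become detectable. Your readout is whole-oocyte lysate, which includes the protein whether or not it has reached the surface or conducts ions. You also know that it is detectable on this schedule, so an ordinary blot will do.

1. Pick equal numbers of healthy oocytes from the three groups. About ten per group is convenient. Rinse them in cold ND96.
2. Homogenize them on ice in about 20 µL per oocyte of 50 mM Tris at pH 7.5, 150 mM NaCl and 1% Triton X-100 with protease inhibitors. Leave them on ice for 30 minutes.
3. Spin at about 15,000 × g for 10 minutes at 4 °C. Collect the clear layer, avoiding the pellet and floating lipid, and spin again if it is cloudy.
4. Add reducing SDS sample buffer and warm at 37 °C for 30 minutes. Boiling can make membrane proteins aggregate.
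5. Load about half an oocyte's worth per lane on a gradient gel beside a size ladder. Choose a gel range that retains the predicted fragment.
6. Transfer the proteins, check loading with a total-protein stain, block the membrane and probe for HA.
7. Compare the bands with the predicted masses, including the tag. Full-length polycystin-2 runs near 110 kDa, although glycosylation and detergent binding can shift apparent sizes. Disregard bands that also appear in the water lane.

A specific, smaller band near the predicted position supports production of the truncated protein. If the variant lane is blank while wild type is clear, check the variant mRNA's integrity and your transfer conditions before concluding that the protein is unstable. Confirm either outcome with oocytes from another frog.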